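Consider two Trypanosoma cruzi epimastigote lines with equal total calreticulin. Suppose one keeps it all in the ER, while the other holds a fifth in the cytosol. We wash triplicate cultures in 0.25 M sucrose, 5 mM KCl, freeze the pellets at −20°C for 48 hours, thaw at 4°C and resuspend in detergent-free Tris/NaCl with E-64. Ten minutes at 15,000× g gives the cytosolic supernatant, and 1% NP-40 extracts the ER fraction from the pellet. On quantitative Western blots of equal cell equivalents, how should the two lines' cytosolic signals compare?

The line with cytosolic calreticulin should give a clearly stronger supernatant band, holding roughly a fifth of its total, while the ER-only line should give a faint band or none. The NP-40 extracts should differ the other way, at about four parts to five.

Freezing and thawing breaks the plasma membrane and lets soluble cytosolic proteins escape. With no detergent present, ER membranes and most of their contents sediment with the cell bodies, and we release that calreticulin only when we add NP-40. E-64 protects the protein from the parasite's abundant cysteine protease activity along the way.

We might wonder whether freezing also opens the ER, putting calreticulin into the supernatant of both lines. To erase the difference, however, it would have to release nearly all the luminal protein, or affect the ER-only line much more than the other. A single freeze and thaw without detergent or mechanical disruption is unlikely to empty the ER, and we treat both lines identically. If, for illustration, a tenth of the ER pool escaped, we would find 10% of the total in one supernatant and 28% in the other. Even with a leak of three tenths, the figures would be 30% and 44%.

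Leakage would therefore raise the baseline and narrow the gap somewhat without changing the order. Across the triplicates, we expect the stronger cytosolic signal from the line that really has a cytosolic pool.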